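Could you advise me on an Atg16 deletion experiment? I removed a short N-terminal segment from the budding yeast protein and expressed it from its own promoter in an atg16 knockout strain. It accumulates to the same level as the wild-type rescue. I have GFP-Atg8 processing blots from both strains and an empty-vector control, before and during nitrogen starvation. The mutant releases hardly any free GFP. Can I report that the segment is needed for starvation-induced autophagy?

Yes, you can. Small deletions can mislead in mammalian ATG16L1, where losing one WD40 repeat breaks a propeller and can abolish LC3 lipidation and FIP200 binding elsewhere. Losing that entire domain is gentler, though it can slow induction and reduce basal turnover. Findings vary between laboratories, so check this yourself if you move to mammalian cells.

Budding yeast Atg16 has no WD40 domain, so proceed normally. Divide free GFP by the sum of free GFP and GFP-Atg8 in each lane, compare strains across independent cultures, and report the requirement if it reproduces.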